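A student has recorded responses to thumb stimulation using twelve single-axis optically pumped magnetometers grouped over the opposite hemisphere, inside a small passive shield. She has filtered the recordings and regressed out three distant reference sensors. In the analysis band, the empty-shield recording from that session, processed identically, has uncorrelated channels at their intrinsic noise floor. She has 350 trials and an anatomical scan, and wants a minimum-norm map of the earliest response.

Write the data as y = Ls + Nb + e, with lead field L, sources s, sensor orientations N, residual uniform interference b and sensor noise e. Homogeneous field correction multiplies by M = I − N pinv(N). Since MN = 0, this gives My = MLs + Me.

When Nb dominates, eliminating it can improve signal-to-noise ratio even while halving the signal. But such interference would correlate the channels and lift them above their noise floor. Her empty-shield recording shows neither, so Nb ≈ 0, and projection would sacrifice signal for little benefit. She should average and localise with L as usual.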